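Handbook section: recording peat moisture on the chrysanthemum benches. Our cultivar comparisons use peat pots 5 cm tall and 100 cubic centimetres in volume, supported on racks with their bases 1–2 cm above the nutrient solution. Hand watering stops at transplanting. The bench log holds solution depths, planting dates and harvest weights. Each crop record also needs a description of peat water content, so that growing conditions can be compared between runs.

Most people would dry a few random pots and average them, expecting a low value. That can hide two very different conditions. Peat may fall below 30% water by volume before roots reach the solution, yet exceed 70% once as few as three roots cling together across the gap and act as a wick. Whether this happens varies from plant to plant.

1. Record the gap and pot height. Capillary rise is roughly h = 15/r, in millimetres, so a wettable channel of radius 0.5 mm raises water 30 mm. Connected peat approaches a suction of only 0.1 kPa per centimetre above the solution, leaving short pots nearly saturated if supply matches losses.
2. Examine roots with the racks in place. Lifting can create bundles that were not there.
3. Assign each pot to one of three classes: no roots in solution, separate roots, or a continuous wet bundle. This is the most important step. Expect the first class to dry and the last to be very wet, and give the middle class no value until measured.
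4. Sample every class shortly after transplanting and after establishment, because connections develop as roots grow. Weigh the peat, oven-dry it and reweigh. Percent water is 100 × grams lost / pot volume in cubic centimetres.
5. Log each class's frequency, moisture and capillary connection, so that both extremes remain visible.
6. Separate a few bundles and compare those pots with untouched ones. Drying supports wicking as the cause.
7. Compare harvest weights by class, because sodden peat holds little air. Remember that compaction may also affect growth.

These percentages are provisional, and not every pot necessarily becomes wet. Expect less wicking with wider gaps, tap-rooted crops or water-repellent peat. Note any top watering or contact with the solution, since either can wet peat regardless of roots.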